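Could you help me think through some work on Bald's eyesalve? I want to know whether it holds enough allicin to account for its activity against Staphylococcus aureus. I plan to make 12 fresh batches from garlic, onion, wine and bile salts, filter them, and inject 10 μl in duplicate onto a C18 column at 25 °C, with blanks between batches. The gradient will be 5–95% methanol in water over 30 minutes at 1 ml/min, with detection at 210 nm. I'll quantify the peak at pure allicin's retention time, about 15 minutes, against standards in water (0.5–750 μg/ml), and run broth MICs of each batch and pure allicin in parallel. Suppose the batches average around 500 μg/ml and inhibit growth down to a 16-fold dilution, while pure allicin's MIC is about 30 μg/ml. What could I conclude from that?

The useful comparison is the amount of allicin left at the last dilution that still inhibits growth. A batch containing 500 μg/ml, diluted 16-fold, contains about 31 μg/ml. That is essentially the 30 μg/ml needed when allicin is tested alone. Put the other way round, the allicin content predicts inhibition down to about a 17-fold dilution, and you observe 16-fold.

The measurement I would think hardest about is the peak, because many compounds absorb at 210 nm and something eluting with allicin would inflate the estimate. To change your conclusion, though, it would have to supply half or more of the signal, since twofold MIC steps cannot resolve smaller differences. That seems unlikely here. Crushed garlic yields roughly a few milligrams of allicin per gram, so 500 μg/ml is an ordinary amount for a fresh, garlic-rich mixture. Sugars and small organic acids elute much earlier, while bile salts absorb weakly and generally elute later. A badly inflated peak would also need another antibacterial ingredient to make up almost exactly the missing activity. Your value lies within the standard range, and the blanks check for carryover.

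With 12 batches, you can make the same calculation for each, dividing its allicin concentration by its greatest inhibitory dilution. Report those values beside the pure allicin MIC from the same runs, treating agreement within one doubling dilution as a match. That resolution leaves room for modest contributions from other ingredients, and the result applies to growth inhibition in broth, which is what you measured.

You could conclude that fresh Bald's eyesalve contains enough allicin to account for its inhibition of your S. aureus strain in broth, with no need to invoke another active compound or synergy.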